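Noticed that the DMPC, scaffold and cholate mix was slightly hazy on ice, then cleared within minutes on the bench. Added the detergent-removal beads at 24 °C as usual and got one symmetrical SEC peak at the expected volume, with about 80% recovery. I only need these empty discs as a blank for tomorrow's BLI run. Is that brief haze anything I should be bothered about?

No, that brief haze is nothing to worry about, and I'd use the discs tomorrow. DMPC has its phase transition at about 24 °C, and mixtures with cholate can turn slightly cloudy on ice because the lipid is less well solubilised in the cold. Yours cleared before the beads went in, which is what matters. One symmetrical SEC peak at the expected volume with 80% recovery is a good prep.

Keep the pooled peak at 4 °C overnight. For the BLI run, a few things will help it work well as a blank:

- Let the discs reach assay temperature, then spin for 5 to 10 minutes at about 15,000 g before plating.
- Match the scaffold, tag, lipid and buffer to your protein-containing discs. If the discs go on the sensor, aim for a comparable loading, and if they are the analyte, match the molar concentration, remembering that there are two scaffolds per disc.
- Leave Tween out of the buffer, as it can disrupt discs. Some kinetics buffers already contain it, so check the label. About 0.1% BSA usually handles nonspecific binding.
- Hold the plate at a steady temperature, such as 30 °C if your protein tolerates it, to stay clear of the DMPC transition.

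Next time, you can simply incubate the mix at 24 to 25 °C and add the beads once it is clear.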